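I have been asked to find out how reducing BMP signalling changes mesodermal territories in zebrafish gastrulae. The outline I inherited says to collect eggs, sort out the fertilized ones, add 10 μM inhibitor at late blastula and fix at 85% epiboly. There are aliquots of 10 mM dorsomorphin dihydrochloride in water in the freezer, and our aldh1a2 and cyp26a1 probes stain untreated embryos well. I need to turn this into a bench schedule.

What catches my eye is that this water-dissolved salt would go onto embryos still in their chorions. That is reported to give much weaker dorsalization, so I could wrongly conclude that BMP hardly matters. I will dechorionate first, controls included.

That means starting pronase, at 0.5 mg/mL, around the three-hour mark. I will watch for the first collapsing chorions and immediately give three E3 washes. I need thinly agarose-coated dishes, a wide fire-polished pipette and spare embryos, since they tear on plastic or at the water surface.

Between 4 and 4.3 hours, groups of 30 will go into 5 mL of E3 plus 5 μL of stock or water. They will stay dark at 28°C until fixation in 4% paraformaldehyde.

I expect a moderate shift, with strong aldh1a2 spreading ventrally and the ventral cyp26a1 domain missing. If I see little, I will verify that the chorions were off before considering more drug. Nobody in the reporting laboratory quantified the chorion effect, so intact siblings with and without drug would be a useful check.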